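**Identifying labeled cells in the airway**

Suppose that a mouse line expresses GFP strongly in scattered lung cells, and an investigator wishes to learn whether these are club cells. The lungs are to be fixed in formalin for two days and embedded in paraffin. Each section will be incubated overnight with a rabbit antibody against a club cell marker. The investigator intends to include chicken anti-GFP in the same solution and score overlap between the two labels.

An antibody against a fluorescent reporter sometimes costs a day for little gain. Highly expressed fluorescent proteins can still glow in paraffin sections of mouse lung, so when the sole aim is to locate bright cells, it makes sense to look at an unstained section first. Survival varies between laboratories and must be verified locally against a stained neighbor and a negative control.

In this experiment, however, the club cell marker already requires an overnight incubation. Adding a compatible anti-GFP antibody takes almost no extra time and brightens the reporter signal. Moreover, any heat retrieval needed for the marker may quench the fluorescence that survived embedding.

The conventional design is therefore the right one. Dewax and rehydrate the sections, retrieve antigen as the antibodies require, and block. Apply both primaries together overnight, wash, and detect them with species-specific secondaries carrying well-separated fluorophores. Carry GFP-negative lung through the same steps to establish background. Mount with DAPI and score the double-labeled cells as planned.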